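The rotating rod test is supposed to measure how well rats move after spinal injury. Yet many trained animals make no effort to hold on. Because the stopwatch records cooperation along with coordination, scoring them as zero makes recovery look poorer than it is.

Yeast geneticists detect one kind of DNA repair by whether it restores growth without a nutrient. Some mutant colonies make the correct repair and still fail to grow, and nobody knows why. The mechanisms differ, but both tests lose real successes at an added hurdle.

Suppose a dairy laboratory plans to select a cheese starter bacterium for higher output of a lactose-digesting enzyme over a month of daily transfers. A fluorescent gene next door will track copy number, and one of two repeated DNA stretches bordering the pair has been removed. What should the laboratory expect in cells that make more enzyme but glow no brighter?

The added hurdle here is that the fluorescent gene must be copied along with the useful one. Cells that copy only the enzyme gene still prosper, and would be mistaken for mutants in its control switch, the promoter.

In E. coli, removing a repeat blocks only the likeliest copying route. Others can skip the neighbour and still outcompete promoter mutations. That is reason to suspect hidden copies in the starter too, though their frequency must be measured.

A stronger glow points to extra copies, but a steady glow cannot rule them out. The laboratory should take freshly selected cells, count the enzyme gene itself by quantitative PCR against a distant single-copy gene, compare with the starting strain, and sequence the promoter in the same clones.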